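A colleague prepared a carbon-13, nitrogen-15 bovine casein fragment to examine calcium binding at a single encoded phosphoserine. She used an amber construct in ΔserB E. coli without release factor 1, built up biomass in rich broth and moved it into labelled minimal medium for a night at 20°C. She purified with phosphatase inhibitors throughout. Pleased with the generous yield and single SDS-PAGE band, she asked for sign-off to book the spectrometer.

Sign-off should wait until the phosphate has been measured. In this host, ordinary tRNAs misread the amber codon, and dense, cool cultures can yield mostly unphosphorylated protein of normal length. Inhibitors cannot protect a phosphate that was never installed.

She should run a Phos-tag gel with an unphosphorylated control and divide the shifted signal by the total of both bands. Mass spectrometry can then distinguish phosphate loss, which leaves serine and removes 80 Da, from substitution by a residue such as glutamine.

If the fraction is poor, the culture needs repeating without the biomass transfer. A non-inducing starter goes at 1:100 into complete labelled medium, grows at 37°C to OD600 0.6–0.8 and receives 1 mM IPTG. Expression stays at 37°C if the fragment remains soluble.

She can hope for 80–90% modification, although that is not established for most sites. An unlabelled rehearsal at 25, 30 and 37°C, harvested after several hours and overnight, will show what hers allows. Phosphate content should outrank yield when she chooses.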